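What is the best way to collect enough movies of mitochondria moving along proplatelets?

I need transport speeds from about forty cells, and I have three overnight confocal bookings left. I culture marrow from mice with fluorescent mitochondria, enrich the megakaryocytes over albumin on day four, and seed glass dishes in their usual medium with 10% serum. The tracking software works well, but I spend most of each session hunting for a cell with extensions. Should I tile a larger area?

Each usable movie comes from a cell that has done two things in order. It has gone through several endomitotic cycles to mature, and it has then extended proplatelets, which happens almost entirely in G1. Serum suits the first stage, but withdrawing it apparently parks mature cells in G1, so more of them extend within a day. I would change the seeding medium before searching more glass.

1. Continue maturing the marrow for three to four days in DMEM with 10% serum, thrombopoietin at 50 ng/mL and hirudin at 100 U/mL. Starving it sooner could restrict polyploidization.
2. Collect the megakaryocytes from the albumin gradient and rinse them gently, using no serum.
3. Put them directly into warm, serum-free DMEM. This is the important step. Marrow cells normally depend on hirudin to form proplatelets in serum, but here you can leave it out. Nobody has settled whether thrombopoietin helps now, so use the same amount in every dish.
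4. Scan every hour for 24 hours, and take fast movies where extensions appear. Your yield is 100 × megakaryocytes with proplatelets / total megakaryocytes.

This advice rests on one group's work, and other groups report mixed outcomes. Before using a booking, divide at least three separate preparations between the two media and score them on an ordinary microscope. Count living cells and absolute numbers too, because the death of round cells would flatter the percentage. Stain for tubulin to confirm that the beaded extensions are real proplatelets.

Signs that the cells have responded include brighter cyclin D1 at three hours and more cells with clustered, pericentrin-positive centrosomes at four. Ki67 may rise, so don't wait for it to disappear.

Finally, film some cells in serum as well and report their speeds separately. Starvation gives more tips of smaller size, and you shouldn't assume that transport is unchanged.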